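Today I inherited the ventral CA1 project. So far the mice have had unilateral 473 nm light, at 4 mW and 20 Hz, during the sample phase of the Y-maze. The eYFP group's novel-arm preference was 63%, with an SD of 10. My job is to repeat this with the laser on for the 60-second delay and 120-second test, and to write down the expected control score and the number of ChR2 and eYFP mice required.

My instinct was to write 63%, since eYFP is no opsin. That was wrong, because these mice can still see. Previously the flashing ended before scoring, and now it may compete with exploration. Controls on this schedule can fall to chance even at powers too low for appreciable heating. I will write 50–55% as a planning guess.

That changes everything downstream. Assuming complete abolition, 80% power and a two-sided 5% test, I need 16 × 10²/(control mean − 50)² mice per group. This is ten at 63% and 100 at 54%. At 50%, ChR2 has no preference left to disrupt.

Neither the cause nor the generality of the drop is established, so I need our own number. I will shield the ferrules, familiarise the mice with flashes outside the maze, and run three tethered eYFP groups: unlit, lit during sampling, and lit during delay and test. If the last clearly exceeds chance, I will calculate from it. If it does not, I will propose rewarded T-maze alternation.

Should all the final groups land at chance, I will record a failed assay.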